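When an uncertain part of a model is held fixed, the fitted parts inherit its error.

Neutron reflection studies often require a surface film to have one structure across different hydrogen isotope mixtures. Layers beneath it may nevertheless show in some mixtures and not another, possibly because deuterium shifts their assembly. Enforcing agreement can distort the layers being fitted.

Feeding studies often score satiety by dividing a rat's pause after eating by the meal's size. This assumes no baseline pause and an initially empty gut. The latest meal is held responsible for the entire wait, so small meals seem disproportionately filling.

Both methods impose something that could have been estimated.

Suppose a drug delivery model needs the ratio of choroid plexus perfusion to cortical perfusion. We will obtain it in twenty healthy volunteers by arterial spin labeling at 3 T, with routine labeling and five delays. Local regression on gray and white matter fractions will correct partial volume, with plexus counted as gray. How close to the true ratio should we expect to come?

The imposed structure is a brain with two signal sources, and the missing baseline is labeled water in cerebrospinal fluid (CSF). Gray matter, like the meal, gets the credit, so both regions will read high. The sizes are particular to this measurement: roughly 30% for plexus and 10% for cortex. They don't cancel. Expect a ratio nearly a fifth too large, exaggerating delivery to the plexus, although accuracy itself has been tested only in simulations.

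Include CSF in the regression instead of applying those percentages as corrections. Solve for all three compartments in 5×5 kernels at every delay, fit perfusion to the gray matter coefficients, and only then form the ratio. Keep the CSF coefficient out of the drug model, since it mixes in arterial signal and gives no blood–CSF exchange rate.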